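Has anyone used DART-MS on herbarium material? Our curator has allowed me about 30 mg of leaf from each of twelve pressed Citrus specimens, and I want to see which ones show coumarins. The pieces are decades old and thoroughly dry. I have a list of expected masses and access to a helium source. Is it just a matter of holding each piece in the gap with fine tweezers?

DART gas can carry solids into the inlet along with ions, and brittle leaves can burn and shed, posing the same risk as powder. Filter paper catches those fragments while desorbed compounds escape.

Fold a 7 cm disc in half twice, tuck 10 mg into the cone's point, and clamp it closed with the point on the gas axis. Begin in positive mode at 350 °C for 30 seconds, using an empty cone as your blank. Practise on expendable leaves, since these settings are only starting values and weak ions suffer most.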